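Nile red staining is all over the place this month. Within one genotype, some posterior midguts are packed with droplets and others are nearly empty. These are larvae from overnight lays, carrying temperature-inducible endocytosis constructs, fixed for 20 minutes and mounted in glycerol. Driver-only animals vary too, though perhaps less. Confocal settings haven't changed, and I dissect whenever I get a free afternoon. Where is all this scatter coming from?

Most likely you're comparing larvae of different ages, feeding states and induction times. An overnight lay spans about 16 hours, and dissecting on free afternoons adds more variation in both age and induction time. Gut droplets change quickly as larvae stop feeding and begin to wander. The scatter in driver-only animals fits this, and uneven induction would add to it in the experimental lines.

In order of likelihood, I'd fix these:

- Age and induction time are drifting. Collect eggs for three to four hours, shift at a fixed age, and dissect a fixed number of hours later at the same time of day. With dominant-negative dynamin, the posterior midgut can be packed at 6 hours and have far fewer droplets by 24, so one genotype can give both appearances. The window may differ with construct, stage or diet, so compare 3, 6, 12 and 24 hours before choosing. Take feeding larvae from within the food, and confirm stage by mouth hooks or spiracles because the constructs may delay development.
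- Food intake differs. Put 40 to 50 larvae in each vial, use one batch of food, and dissect promptly after collecting them. Blocking endocytosis may itself reduce feeding.
- You may be imaging different regions. Droplet content changes sharply along the posterior midgut, so use a set distance from the Malpighian tubule junction and a consistent depth.
- Staining or mounting may contribute. Twenty minutes of fixation is reasonable, but use fresh Nile red dilutions, avoid detergent, and image the same day, since signal can deteriorate in glycerol.

For the quickest test, take one existing driver-only vial and give the larvae food containing blue dye for a couple of hours. Sort them into feeding larvae with full blue guts and wanderers with clearing guts, then stain about ten of each together. If droplets track those groups, staging and feeding explain at least the control scatter. Tile a few whole guts as well, which will show whether an empty field simply sits beside a full one.

If timed controls tighten up but the experimental larvae still vary, check incubator temperature, expression with a UAS reporter, and whether balancer siblings are slipping in. It helps to book the dissection afternoon first and count backwards to the shift and the lay.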